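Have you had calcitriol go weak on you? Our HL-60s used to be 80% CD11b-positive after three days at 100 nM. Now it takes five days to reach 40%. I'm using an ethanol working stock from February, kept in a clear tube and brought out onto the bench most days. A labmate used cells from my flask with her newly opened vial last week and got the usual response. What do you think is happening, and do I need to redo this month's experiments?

Your working stock has most likely degraded. Calcitriol is sensitive to light and oxygen, and a clear tube opened on the bench most days gets plenty of both. Your labmate's normal result with your cells largely clears the cells themselves.

To confirm it, split one flask and compare your stock with hers at 100 nM, alongside an ethanol control, using your own medium and antibody. Read CD11b at 72 hours. If only hers works, discard yours. If both are weak, check your dilutions, serum lot, seeding density and antibody against hers.

Make the replacement from a new vial in absolute ethanol, and keep single-use aliquots in tightly sealed amber vials at −80 °C, under argon or nitrogen if available. Dilute into medium just before use, with ethanol at or below 0.1%. You can check a new stock at 265 nm (extinction coefficient about 19,000 per molar per cm), though absorbance won't prove an old one is intact because breakdown products can absorb too.

If the stock is the culprit, I would redo this month's experiments that depended on it, starting with dose responses, time courses and anything for publication. The true dose is unknown, so comparisons within a run are only preliminary. Your past CD11b controls should show when the decline began and whether earlier runs need repeating too.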